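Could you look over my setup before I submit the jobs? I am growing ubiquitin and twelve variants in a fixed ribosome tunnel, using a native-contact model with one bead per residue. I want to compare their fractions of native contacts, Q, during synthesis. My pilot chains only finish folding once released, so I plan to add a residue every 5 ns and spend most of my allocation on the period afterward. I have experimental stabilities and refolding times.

Compare your 5 ns interval with 50 ns before committing the allocation. Run 30 to 50 independent trajectories at each, and plot mean Q against chain length with uncertainties calculated across trajectories. If they disagree, compare 50 with 500 ns, continuing until you find the shortest interval that matches one ten times longer. Repeat this before any later speedup.

Folding after release does not protect you. The chain must move outward to accommodate each residue, and when additions outrun that motion, it appears to bunch up and gain contacts. Fast growth can therefore make Q too high.

Support that comparison as follows.

1. Before running it, fit the contact energies to your experimental folding free energies. Do not strengthen them to save time, because partly folded chains can lodge in the tunnel.

2. Calculate a better starting interval by multiplying the real time per residue by the ratio of simulated to experimental refolding time. With 50 ms per residue and a model that folds 100,000 times faster, you would start at 500 ns.

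3. Time how long released chains take to escape. As a rough guide, distrust any interval far shorter than that.

4. If the faster runs have higher Q, slow down. Crowding predicts more residues in the tunnel at the same length, loss of the extra contacts when growth pauses, and no excess when the ribosome is removed. Check all three.

5. If Q stays low, make sure structure had time to form. Create partly folded chains in the tunnel with stronger contacts, then restore the fitted energy. Quick melting indicates that the structure is unstable there.

The evidence for this bias is limited, and crowding is an inferred cause. The safe interval probably varies with friction and tunnel shape, so rely on your own comparison.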